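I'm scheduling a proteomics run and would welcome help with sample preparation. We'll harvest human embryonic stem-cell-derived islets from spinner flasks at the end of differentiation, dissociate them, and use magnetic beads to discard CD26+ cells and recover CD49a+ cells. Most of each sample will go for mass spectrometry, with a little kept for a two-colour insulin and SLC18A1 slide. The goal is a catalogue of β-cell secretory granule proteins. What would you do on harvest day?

The most useful change is to put somatostatin in place of SLC18A1 on that slide. Your sort can recover δ cells along with β cells, to the point that they are roughly a sixth of the sample. They are separate, insulin-negative cells with secretory granules of their own. Your current slide would leave them unnamed while their proteins entered your catalogue. The effect is known in one embryonic line and protocol, and experience elsewhere is mixed, so base your decision on your own cells.

**On harvest day,** reserve an aliquot before adding any beads and another from the final CD49a+ fraction. Fix both and stain for insulin and somatostatin with a nuclear dye. Prepare an extra slide without primary antibodies to judge background. Freeze the proteomics pellets while you read the slides.

**At the microscope,** work through several hundred nuclei from each aliquot and record the proportion belonging to cells with somatostatin alone. Take care over aggregates, since a δ–β pair can look like a single cell making two hormones.

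**Before submitting,** compare the aliquots. If δ cells are plain at the start and rare at the end, your normal panel will do. If neither slide has any, verify the antibody on something that should stain, such as a pancreas section. If enough persist to contribute to the protein list, publish their share and describe the material as β-enriched.

**After the run,** if carryover was appreciable, stain each protein you intend to highlight together with insulin and together with somatostatin. A distinct β-cell signal with negligible δ-cell signal is evidence against δ cells being the source.

The δ cells might bind the beads through CD49a or might stay stuck to β cells, but neither idea has been tested, and these slides won't separate them. You can act on the count either way. Order the somatostatin antibody now, and redo the count with any new line or protocol.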